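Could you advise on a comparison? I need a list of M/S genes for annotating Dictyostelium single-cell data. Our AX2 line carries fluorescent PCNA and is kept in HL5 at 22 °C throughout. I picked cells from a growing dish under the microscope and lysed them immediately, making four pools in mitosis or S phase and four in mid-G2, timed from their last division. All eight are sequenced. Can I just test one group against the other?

Yes, run the ordinary differential expression test, with pools as replicates, and keep genes significantly higher in M/S after correcting for multiple testing.

Trouble arises when phase is inferred from time after cold shock. The first division then reproduces normal M/S expression poorly, and transcripts peak before cells visibly divide, so one contrasts about 5–7 hours against 3 hours to avoid a reversed signature. Your cells grew steadily at 22 °C, and you observed each one's phase just before lysis. Your labels can be used as they stand.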